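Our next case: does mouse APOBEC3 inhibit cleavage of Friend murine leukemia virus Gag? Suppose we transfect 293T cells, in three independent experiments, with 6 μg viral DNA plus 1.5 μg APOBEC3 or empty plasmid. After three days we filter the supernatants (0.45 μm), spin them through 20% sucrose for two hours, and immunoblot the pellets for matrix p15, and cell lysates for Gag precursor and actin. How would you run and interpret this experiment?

The obvious reading is that a weaker p15 band in the APOBEC3 pellets means less Gag cleavage. The viral protease releases p15 from Pr65gag, so inhibiting it should reduce p15, and similar precursor and actin bands in the lysates would seem to show that the cultures were otherwise equivalent.

However, the amount of p15 in a pellet depends on both the number of particles recovered and the fraction of their Gag that was cleaved. Half as many normally processed particles would give the same p15 band as an unchanged number with half the cleavage. Our lysates cannot settle this, because they report Gag remaining in the cells, and that pool may change little when release falls. Nor do they reveal losses during pelleting. Three repeats would simply reproduce the ambiguity.

We therefore need to measure precursor and product in the same pellet. We use an anti-p15 antibody that also recognises Pr65gag, keep the whole molecular weight range on the blot, and run dilutions so that both bands are within the linear range. For each experiment, we calculate the ratio of p15 to Pr65gag, note any cleavage intermediates, and compare APOBEC3 with its matched empty-plasmid control. Particle yield cancels from this ratio. We can estimate release separately by comparing total pelleted Gag with cellular Gag, and we confirm APOBEC3 expression in the lysates.

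If p15 and Pr65gag fall together and their ratio is unchanged, we have recovered fewer particles, with no evidence of impaired cleavage. If the ratio consistently falls, with precursor or intermediates making up more of the pelleted Gag, we can conclude that APOBEC3 reduces processing, although not that it acts directly on the protease.

As first planned, with p15 alone measured in the pellets, the experiment cannot answer our question. The claim of inhibited cleavage holds only if the product-to-precursor ratio in the particles falls.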